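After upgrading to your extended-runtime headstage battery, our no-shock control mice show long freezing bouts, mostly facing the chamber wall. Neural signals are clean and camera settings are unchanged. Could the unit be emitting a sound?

Sound is possible, but my best bet is the extra battery weight. Overloaded mice, even adult males, can stop and rest the headstage against the wall or floor, which software scores as freezing while the neural signals stay clean.

I would check in this order:

1. Weigh everything on the head, including cement. As a rough guide, aim for no more than about 10% of body weight, or 2.5 g for a 25 g mouse. A tall or off-center battery can strain the neck even below that.

2. Watch several bouts from the side for a lowered nose or tilted head propping up the unit. This suggests a load problem, though a mouse in that posture could be either resting or freezing. Similar pauses in the home cage also point to load. Check that the larger case isn't catching on the wall.

3. Compare three or four controls for a full session's length each with the old battery, the new one switched off and the new one running, varying the order and resting them between runs. Immobility with the power off implicates weight or bulk. If the old battery ballasted to the new weight reproduces it, you have your answer.

4. If it happens only with power on, check for sound and heat. Hold a bat detector or ultrasonic microphone covering roughly 20 to 100 kHz beside the transmitting unit, and compare with the old battery. Check the case temperature after a full session, and stop using any unit that whines or gets hot.

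If weight is responsible, the simplest fix is to return to the standard battery and swap it between sessions. A lower sampling rate or fewer channels may extend its runtime. If you need the larger one, mount it low and centered, and build up wearing time over five to seven days. Habituation may not help, so recheck posture. Mice that still droop need a counterbalance or a lightweight tether. Failing that, measure freezing in a separate cohort without headstages.

Flag all sessions run since the upgrade, including the shocked groups, because their freezing scores may be inflated too. Hand scoring faces the same ambiguity, and deleting propped bouts can discard real freezing. Where propping is common, leave freezing unreported and analyze the recordings relative to cue onset.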